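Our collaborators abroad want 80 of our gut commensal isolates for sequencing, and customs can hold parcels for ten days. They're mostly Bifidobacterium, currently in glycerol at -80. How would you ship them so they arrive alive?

I'd send frozen duplicates on dry ice with a specialist courier, such as World Courier, that agrees in writing to replenish it during customs holds. Bifidobacteria keep well in glycerol while frozen, but an ordinary dry ice parcel lasts only three to five days.

1. Settle the paperwork first, since it causes most delays. Have your collaborators obtain any import permit and get their broker to review the species list, invoice and transfer agreement. Nonpathogenic isolates are generally not regulated as infectious substances, but opportunistic pathogens may need UN3373 packaging. Dry ice needs UN1845 labelling either way.
2. Grow fresh cultures anaerobically at 37°C for 24 to 48 hours, using MRS with 0.05% cysteine for the bifidobacteria and the usual media for the rest. Check purity.
3. Resuspend the cells densely in reduced medium with 15 to 20% glycerol and freeze at -80°C in gasketed cryovials. Make two sets, keep your masters, and check that a few spare vials revive.
4. Pack one set in leakproof secondary packaging with absorbent, inside a thick, vented insulated box with about 20 kg of dry ice and a temperature logger. Dispatch on a Monday, avoiding holidays at both ends.
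5. Ask the recipients to transfer the vials straight to -80°C and revive them on prereduced media. Hold the second set until they confirm growth.

If nobody can replenish the ice, hire a liquid nitrogen dry shipper rated for about three weeks, and make sure it travels upright, as tipping shortens its hold time. Freeze drying in 10% skim milk with 5% sucrose or trehalose allows cheap ambient shipping, but is only worthwhile if you have the equipment and time to check survival. I wouldn't trust plates or stabs for this long.

If they only need sequences, send extracted DNA or pellets in DNA/RNA Shield instead, which tolerate the delay and usually simplify the import.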